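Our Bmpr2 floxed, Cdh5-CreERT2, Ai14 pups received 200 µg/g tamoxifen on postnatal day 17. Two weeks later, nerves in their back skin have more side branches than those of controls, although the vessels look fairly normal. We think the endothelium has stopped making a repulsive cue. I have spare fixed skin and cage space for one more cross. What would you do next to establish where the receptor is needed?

Use the cages to make Krt19-CreERT, Bmpr2 floxed, Ai14 mice. Your present driver recombines perineurial cells along with endothelium, because these nerve sheath cells also express VE-cadherin. The side branches could therefore arise without any vascular cue. Krt19-CreERT lets you delete in the sheath while skin vessels keep the gene.

Expect only scattered labeling. Counting every nerve would dilute an effect, so tally branch points per tdTomato-positive nerve structure, blind to genotype, against induced Krt19-CreERT, Ai14 controls. Harvest at equivalent hair cycle stages, and confirm that follicles look and cycle normally, as this line is active there too.

While breeding, cut your spare skin thick and stain for CD31 and neurofilament. Step through the larger bundles plane by plane, looking for a red, CD31-negative layer surrounding the axons.

If the side branches recur, you have support for perineurial involvement. If they don't, too few cells may have recombined, and your endothelial model still needs a driver that verifiably excludes perineurium. The only precedent I would lean on is modest evidence for Alk1, so Bmpr2 remains open. Meanwhile, describe the requirement as lying in Cdh5-expressing cells, and name both candidates.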